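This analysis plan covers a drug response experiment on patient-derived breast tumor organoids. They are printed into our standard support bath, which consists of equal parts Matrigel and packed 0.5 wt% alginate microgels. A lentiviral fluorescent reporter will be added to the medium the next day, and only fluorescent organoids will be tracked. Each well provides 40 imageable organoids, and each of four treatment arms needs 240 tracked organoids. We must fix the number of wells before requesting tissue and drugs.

The well count depends mainly on the fraction of organoids that become labeled, which we will provisionally set at 0.8. Borrowing the near-zero fraction typical of set Matrigel would inflate the request more than tenfold. Although Matrigel fills the spaces between the microgels, this mixture largely lacks its barrier to lentivirus. Published pore sizes for bulk alginate are no guide to delivery through it either.

Wells per arm equal the labeled organoids required, divided by the product of imageable organoids per well and positive fraction. This gives 240 / (40 × 0.8) = 7.5, so we will allot eight wells per arm and 32 in total.

Because support for this fraction is limited to one organoid type and one reporter, a pilot will settle dose and exposure time. It will include pure Matrigel, suspension-transduced and vector-free controls. After a few days, we will score positive organoids and labeled cells within each across depths, then recalculate using our own fraction. Fluorescence will not be treated as a count of all cells, since positive organoids may be only partly labeled.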